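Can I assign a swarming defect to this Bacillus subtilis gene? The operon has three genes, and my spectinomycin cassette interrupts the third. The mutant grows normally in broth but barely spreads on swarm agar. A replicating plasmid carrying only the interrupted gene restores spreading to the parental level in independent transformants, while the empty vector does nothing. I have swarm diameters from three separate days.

Data like these arise when an insertion removes a function and introducing the plasmid brings it back. Usually that function belongs to the supplied gene. The reading becomes uncertain when the insertion also silences later genes in the transcript, because a plasmid sharing sequence with the locus may recombine into it and switch them on again.

Your cassette is in the third gene of three. There are no later genes in the operon to silence or revive, so the usual interpretation holds. Even if the plasmid repaired the locus, it would be restoring the very gene you are testing. You do not need downstream expression assays or integration tests for this claim.

Plot the diameters for the parent, mutant, empty-vector strain and complemented strain at the same incubation time, treating each day as a biological replicate. The main comparison is complemented versus empty vector, with the parent showing how complete the recovery is. Include the broth growth data, and report that the gene is required for normal swarming under your conditions.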